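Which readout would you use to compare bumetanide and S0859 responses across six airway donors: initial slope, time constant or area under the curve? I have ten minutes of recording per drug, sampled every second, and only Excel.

I'd use area under the curve, because slopes are sensitive to mixing artefacts, and time constants are unreliable for small S0859 responses that may not plateau. S0859 can also briefly raise current first, distorting both and cancelling some early area.

1. Fit the two minutes before each addition with FORECAST and subtract that baseline, provided the previous response has settled.

2. Plot the traces and choose one start time for both drugs, after mixing (about 30 seconds) and any transient have ended in all donors. Average the differences from there to 600 seconds. This expresses the area as a mean current change, in µA/cm².

3. Average replicate inserts within each donor, then plot the six pairs and compare them with a paired t-test.

Area combines size and speed, so report the final-minute change too. If speed itself matters, add the time to half that change, though the transient can lengthen it. If the transient overlaps most of the decline, report only the final-minute change. If bumetanide always came first, describe S0859 as acting on the remaining current.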